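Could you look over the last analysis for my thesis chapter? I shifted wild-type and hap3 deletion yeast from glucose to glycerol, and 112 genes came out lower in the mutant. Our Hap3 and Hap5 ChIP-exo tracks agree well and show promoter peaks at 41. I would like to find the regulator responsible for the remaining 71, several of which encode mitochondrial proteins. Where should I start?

Start by asking whether Hap2/3/5 itself occupies some of those 71. Expect ChIP-exo to miss roughly a third of this complex's sites, especially from 200 bp upstream to 100 bp downstream of the transcription start. Initiation machinery may obstruct crosslinking or antibody access, so agreement between subunits offers little protection.

1. Look up the 71 in an independent, high-quality ChIP dataset. Promote any with a promoter peak over a motif to likely direct, but reject none merely for being negative again.
2. Search all their promoters for the Hap motif, covering that whole window.
3. List matches lacking peaks as possibly direct, with binding unconfirmed. Short motifs turn up by chance, so rank respiratory genes with proximal matches first.
4. Test those by UV footprinting. Run replicated CPD-seq on irradiated wild type, mutant and naked DNA, normalize by total dipyrimidine reads, and look for altered damage at the motif that disappears in the mutant. That shows occupancy, while mutating the motif tests regulation.

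Base your search for a second regulator on the genes with neither motif nor peak.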